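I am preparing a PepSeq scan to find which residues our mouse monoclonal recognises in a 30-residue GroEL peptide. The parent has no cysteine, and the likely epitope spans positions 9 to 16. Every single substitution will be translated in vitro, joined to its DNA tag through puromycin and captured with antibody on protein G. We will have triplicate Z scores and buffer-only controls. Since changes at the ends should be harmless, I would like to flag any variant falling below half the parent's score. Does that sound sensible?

Changes at the ends are not reliably harmless. Under this protocol, expect that a single introduced cysteine can lower enrichment anywhere in the peptide. The reason is unsettled, and subtracting buffer-only signal does not remove the loss. Other flanking substitutions can also swing Z scores widely, with no consistent direction by amino acid. Your rule could therefore scatter false contacts along both flanks.

Start with positions 2, 4, 22, 25 and 28, comparing the triplicates for cysteine, serine, alanine and wild type. If cysteine runs consistently below or above the others, keep it in a separate table and exclude it from contact calls. If it tracks them, analyse it normally.

Then judge each position by its whole set of replacements. Provided the parent scores well above 5, a workable criterion is a mean Z below 5 for at least 12 of the 19 substitutions, with any excluded cysteine contributing no support.

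Replace the half-score flag with that criterion, and make no call where only cysteine lowers the signal.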